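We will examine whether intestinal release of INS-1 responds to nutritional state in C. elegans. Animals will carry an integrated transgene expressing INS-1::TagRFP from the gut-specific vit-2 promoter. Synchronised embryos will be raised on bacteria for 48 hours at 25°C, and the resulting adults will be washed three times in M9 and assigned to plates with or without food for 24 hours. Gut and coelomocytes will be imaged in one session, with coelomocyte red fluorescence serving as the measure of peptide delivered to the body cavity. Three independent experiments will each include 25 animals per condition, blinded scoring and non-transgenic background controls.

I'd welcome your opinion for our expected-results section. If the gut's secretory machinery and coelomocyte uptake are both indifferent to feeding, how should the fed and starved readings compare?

Coelomocyte fluorescence depends on how much peptide the gut makes, as well as on release and uptake. The vit-2 promoter drives a yolk gene that switches on around adulthood and is strongly repressed by starvation. These animals begin treatment as young adults with little accumulated reporter, so fed worms will make much more over the following 24 hours. Persistent TagRFP will preserve some earlier signal without closing that gap, and non-transgenic controls cannot correct it.

Use an intestinal promoter verified to be insensitive to fasting, quantify gut fluorescence, and include a constitutively secreted control reporter. As designed, starved animals should have dimmer coelomocytes even with secretion and uptake machinery unchanged.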